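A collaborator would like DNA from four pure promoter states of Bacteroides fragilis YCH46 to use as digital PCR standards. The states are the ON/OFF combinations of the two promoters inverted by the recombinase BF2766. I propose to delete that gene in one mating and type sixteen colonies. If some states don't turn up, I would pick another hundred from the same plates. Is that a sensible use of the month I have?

Each mutant keeps the orientations present when its BF2766 activity ran out, and passes them to its descendants. In YCH46, deletion can give just one combination, so another hundred colonies could add nothing.

Type a few mutants from several independently built lineages first. For states still missing, restore BF2766 on a replicating, nonintegrating plasmid, confirm renewed flipping by PCR, and passage without antibiotic to lose the plasmid. This gives all four in your strain, though it isn't necessarily the quickest route. Type about 30 sensitive clones, and extract DNA from stable, plasmid-free representatives.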